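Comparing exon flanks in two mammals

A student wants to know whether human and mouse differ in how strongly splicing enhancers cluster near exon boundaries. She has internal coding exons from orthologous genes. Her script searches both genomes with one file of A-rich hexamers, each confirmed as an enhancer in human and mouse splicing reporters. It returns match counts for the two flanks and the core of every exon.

Counting motif matches and comparing flanks with cores can mislead when each species is searched with its own predicted list, because differences between predictions then pass for differences between organisms. The largely C-rich zebrafish RESCUE-ESE list, for example, favours amino acids that zebrafish exon boundaries avoid. Such lists need checking for base composition and agreement with amino acid trends before use.

Here, a single set serves both species, and its activity has been confirmed in both. There are no separate predictions to disagree, so the student can proceed with the ordinary calculation.

She should define flanks and cores identically in the two species, without overlap. A segment of L nucleotides contains L − 5 hexamer windows, and its density is the number of matches divided by that number of windows. She then compares the 5′ and 3′ flanks separately with the core. A ratio above one indicates boundary enrichment. Resampling orthologous gene pairs gives a confidence interval for the difference between species.

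The result can be read as a comparison of where these enhancer motifs lie, although an individual match need not be active in its native exon.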